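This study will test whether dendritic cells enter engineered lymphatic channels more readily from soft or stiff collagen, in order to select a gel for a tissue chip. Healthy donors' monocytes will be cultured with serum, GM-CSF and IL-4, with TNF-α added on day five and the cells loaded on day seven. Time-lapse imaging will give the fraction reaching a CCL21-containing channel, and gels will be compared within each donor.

The gel comparison requires cells that sense CCL21 through CCR7. Adding TNF-α while IL-4 remains would halve that receptor or worse and weaken chemotaxis, so poor entry could be wrongly blamed on the collagen.

The day-five step will therefore be a complete medium replacement. Cells will be washed thoroughly in RPMI and matured for 48 hours without IL-4 in fresh RPMI supplemented with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Only chips loaded with these cells will count toward the choice of gel.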